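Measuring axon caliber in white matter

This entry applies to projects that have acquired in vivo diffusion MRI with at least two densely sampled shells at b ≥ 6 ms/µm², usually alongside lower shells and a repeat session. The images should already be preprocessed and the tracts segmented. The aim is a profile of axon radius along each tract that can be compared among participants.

1. Choose coherent bundles, because crossings destroy the second-order signal. Require negligible extracellular signal and pulse duration δ ≫ r²/D₀, with D₀ ≈ 2.5 µm²/ms.

2. Fit harmonics through order six by Rician likelihood. The order-zero and order-two norms, over the unweighted signal, are the spherical mean (SM) and variance (SV). Pool segments to SNR 100 or so, since noise inflates SV.

3. Estimate intra-axonal parallel diffusivity D∥ with the standard model at b ≤ 6, because the SV radius depends on it.

4. Always compute both radii, since either can be repeatable yet biased. Insert y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Each shell's κ is 7γ²G²δ/(48D₀), for gyromagnetic ratio γ and gradient amplitude G.

5. Test paired differences and Lin's concordance. This is the deciding step, because one axonal compartment implies no offset and agreement approaching that of rescans.

6. Vary both diffusivities, simulate noise and inspect dispersion to exclude simpler explanations.

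7. If disagreement remains, label both values effective MR radii. Somas drop out of SV, but glial processes can raise both, typically SM more. A gap does not prove glial involvement, nor does agreement exclude it.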